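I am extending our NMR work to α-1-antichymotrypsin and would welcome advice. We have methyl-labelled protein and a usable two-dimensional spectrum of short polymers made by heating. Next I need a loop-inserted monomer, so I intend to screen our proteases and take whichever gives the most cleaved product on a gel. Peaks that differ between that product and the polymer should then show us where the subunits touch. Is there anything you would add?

Select the enzyme by its cleavage position, and aim for P1–P1′ even if recovery is poor. High yields often come from enzymes that cut elsewhere in the loop and escape trapping. In antitrypsin, Glu-C does this and shortens the inserted strand by four residues. Methyls at the foot of sheet A then move by up to 0.3 ppm, imitating an interface. The size of any such effect in your serpin is uncertain, so test it directly.

1. Pilot chymotrypsin, which attacks your protein's P1–P1′ bond. The antitrypsin conditions are a starting point: 1:1.5 protease to serpin by moles, overnight at 37 °C.
2. Stop the reaction with serine protease inhibitors and separate free cleaved serpin from intact protein and covalent complex by ion exchange. Budget for substantial losses.
3. Verify the cut by mass spectrometry, because a gel will not locate it precisely.
4. Record reference and polymer under matching conditions, then map Δδ = √[ΔδH² + (ΔδC/4)²].

If you can, also measure a product cut earlier in the loop. Differences seen only against that sample report on strand length.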